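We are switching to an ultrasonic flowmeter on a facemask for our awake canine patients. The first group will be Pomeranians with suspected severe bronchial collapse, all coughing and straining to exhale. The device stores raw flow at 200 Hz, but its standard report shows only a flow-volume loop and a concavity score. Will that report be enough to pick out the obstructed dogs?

No, export the raw flow. Dogs like these with severe bronchomalacia empty rapidly, then produce a long trickle that barely registers against volume, whatever the sensor. Concavity scores miss it.

Calculate the share of expiratory time remaining once flow falls below 25% of peak, and expect about three quarters in affected dogs. Then integrate flow, with volume descending from tidal volume to zero, and calculate 100 × volume-time area ÷ (tidal volume × expiratory time), which is reduced in these dogs. Add both numbers and both time plots to your report, and diagnose by bronchoscopy.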